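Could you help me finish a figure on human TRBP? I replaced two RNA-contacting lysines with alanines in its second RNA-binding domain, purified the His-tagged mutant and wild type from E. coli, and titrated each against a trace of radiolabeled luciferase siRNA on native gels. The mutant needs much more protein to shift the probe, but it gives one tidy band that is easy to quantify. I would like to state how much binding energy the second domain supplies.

Most people would convert the Kd ratio straight into energy. However, disabling one TRBP domain can enlarge the complex while weakening binding, apparently through multimerization, so your tidy band may contain several proteins.

Run both variants on one gel and look for a slower mutant band. Then size their complexes by gel filtration at three or more protein concentrations spanning each binding transition. Rising mass suggests multimers. Assign ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] to the domain only if the stoichiometries match. Otherwise, give apparent Kd values with the sizes beside them.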